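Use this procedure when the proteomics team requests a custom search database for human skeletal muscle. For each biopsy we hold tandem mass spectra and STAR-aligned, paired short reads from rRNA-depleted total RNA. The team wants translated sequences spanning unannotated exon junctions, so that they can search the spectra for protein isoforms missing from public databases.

Most people would translate every canonical junction with a good overhang and reads in several biopsies. However, STAR can split a slightly mismatched, unspliced read between neighboring repeats, creating a false intron that meets all those criteria. Total RNA supplies many such reads, and translating them adds fictitious peptides that invite false matches.

1. Process each BAM with EASTR first. It tests whether the two splice-site regions resemble each other, then uses genomic hit counts for those segments and the joined exon ends to identify probable misalignments.
2. Delete alignments supporting flagged junctions, but retain other repeat-overlapping junctions, because some repeats form real exons.
3. Apply the screen to the guide annotation, since catalogued introns can be suspect too.
4. Assemble with and without filtering as a check. Expect unannotated introns to drop by up to about a fifth, with well under one percent of reference transcripts lost. Examine any losses in tandem gene families.
5. Translate only the filtered assembly. Treat its entries as candidates, because the screen is supported mainly by annotation agreement and cannot prove a junction real.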